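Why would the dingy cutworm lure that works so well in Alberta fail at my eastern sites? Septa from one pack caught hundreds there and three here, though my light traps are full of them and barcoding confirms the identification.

Your eastern moths are most likely a different pheromone race. Dingy cutworm, Feltia jaculifera, includes forms that look alike but respond to different blends, and barcodes may not separate them.

1. Compare the Alberta lure with the other published race blends and blanks, using four or five blocks with traps 25 m apart. Byers and Struble's work is the place to start.
2. Include traps with caged local virgin females. If these catch and the Alberta lure doesn't, the blend is at fault. If neither catches, check trap design and placement.
3. If no blend works, have local female gland extracts analysed by GC-EAD and GC-MS, and monitor with light traps meanwhile. Build test blends from what those females produce, even if that means dropping a component of the Alberta lure, since your males may not need it.

Heat damage in transit is less likely, but returning a few septa to Alberta for testing would settle it.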